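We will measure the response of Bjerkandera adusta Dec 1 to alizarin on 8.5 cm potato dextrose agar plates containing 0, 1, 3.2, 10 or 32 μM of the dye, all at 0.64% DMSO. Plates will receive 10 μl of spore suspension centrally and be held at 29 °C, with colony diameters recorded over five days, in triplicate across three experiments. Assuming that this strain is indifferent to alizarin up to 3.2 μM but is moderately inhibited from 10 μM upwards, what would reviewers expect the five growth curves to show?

Colony diameter assays were developed for filamentous fungi that spread as an even, circular front, and they rely on the inhibitor staying near its nominal concentration and the colony having room to grow. B. adusta forms a suitable front, but the other two conditions deserve a look.

Dec 1 secretes dye-decolorizing peroxidase and can degrade anthraquinones, and a 20 ml plate at 32 μM holds only about 0.15 mg of alizarin. To erase the inhibition, however, it would have to clear the dye ahead of its growing tips. Much of the degradation should occur beneath established mycelium, while the margin advances into fresher agar. The enzyme diffuses slowly, although dye diffusing back towards the colony could lower exposure over roughly a few millimetres. Some late recovery is therefore plausible, especially at 10 μM, but it would not readily remove a deficit already accumulated. Photographing the plate undersides will show whether decolorization runs ahead of the margin.

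This is also a fast grower. At a rough 1.5 to 2 cm of diameter per day after germination, controls could approach the rim around day five. That could compress the last comparison, but should leave several useful days. Measure at least daily and exclude rim-limited readings from rate fits.

Reviewers would expect all five curves to show a short germination lag followed by a roughly linear rise. The 0, 1 and 3.2 μM curves should overlap within error. The 10 μM curve should lie below them, and the 32 μM curve probably lower still, with both showing continued growth at a shallower slope, a longer lag or both. The separation should be clearest around days three to four, before any flattening near 8.5 cm. Report lag and extension rate separately, since late parallel curves would suggest an initial delay followed by adaptation or detoxification.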